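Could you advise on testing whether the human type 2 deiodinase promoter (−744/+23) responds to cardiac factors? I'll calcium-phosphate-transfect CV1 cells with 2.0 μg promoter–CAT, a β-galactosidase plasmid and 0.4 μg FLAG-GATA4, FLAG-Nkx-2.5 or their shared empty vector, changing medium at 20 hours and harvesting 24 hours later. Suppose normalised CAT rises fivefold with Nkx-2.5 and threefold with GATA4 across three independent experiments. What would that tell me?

I'm looking first at what each comparison isolates. CV1 cells are kidney-derived and lack the cardiac transcriptional programme, and each factor is compared with the same amount of its own empty vector. DNA load and competition from the expression promoter are therefore matched, so a reproducible rise can be attributed to the added factor.

Could the denominator produce that rise? A transcription factor can affect the promoter driving β-galactosidase, but to explain these results entirely, it would have to cut β-galactosidase by about 80% with Nkx-2.5 or 67% with GATA4 while leaving CAT unchanged. That is a lot to expect from a modest dose of expression plasmid, and it would be obvious in the raw readings. A smaller shift would alter the fold values without removing the activation.

I also wonder whether 0.4 μg of each plasmid gives equal amounts of protein. It may well not, since translation and stability differ, and a difference of roughly twofold could cover the gap between fivefold and threefold. That would matter if you wanted to rank the factors per molecule, for which an anti-FLAG blot and a dose series would help. Your question is whether the promoter responds, though, and each factor answers that against empty vector regardless of how abundant the other is.

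So I would conclude that the −744/+23 human type 2 deiodinase promoter construct responds to both cardiac factors, with either one sufficient to raise its activity in CV1 cells, about fivefold for Nkx-2.5 and threefold for GATA4 under these conditions. That supports them as candidate regulators of the gene in the heart. Showing that they act by binding the promoter directly would be the next step, using site mutations and a binding assay.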